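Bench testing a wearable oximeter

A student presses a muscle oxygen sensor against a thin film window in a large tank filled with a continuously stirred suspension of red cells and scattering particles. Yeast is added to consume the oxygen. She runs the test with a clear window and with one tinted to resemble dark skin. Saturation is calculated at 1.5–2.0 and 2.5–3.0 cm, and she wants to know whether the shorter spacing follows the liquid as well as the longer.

Most people would first overlay the two saturation curves and see whether they agree, and here that is the right test. It falls short on a limb, where millimetres of fat can dampen both curves together, and one must examine fat thickness and total hemoglobin. This tank, however, holds one uniform liquid behind a thin film. No second compartment occupies the sampled volume. The tint dims each detector by about the same factor, moving the intercept of log amplitude against distance while barely affecting the slope.

The student should first confirm that enough light reaches the farthest detector through the tinted window. For each spacing, she then calculates saturation as 100 × HbO/(HbO + HbR), using the oxygenated and deoxygenated hemoglobin concentrations. She takes the fall over the same interval for both and plots their difference throughout each run. If the differences stay within a tolerance chosen beforehand, she can conclude that the shorter spacing tracks this liquid as well as the longer one with either window. No adjustment for layering is needed.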